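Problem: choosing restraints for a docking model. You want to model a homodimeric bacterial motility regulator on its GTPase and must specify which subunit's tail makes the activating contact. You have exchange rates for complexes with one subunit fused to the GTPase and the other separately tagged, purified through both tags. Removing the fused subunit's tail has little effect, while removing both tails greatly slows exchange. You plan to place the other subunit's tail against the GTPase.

Hold that restraint until you know what was in the cuvette. A tail that grips the GTPase can also stabilize the whole complex. Its deletion may free the unfused subunit after purification, producing wild-type homodimers that could restore exchange. You would then model the wrong tail.

Assemble wild type, both single deletions and the double deletion. Keep early second-column fractions that are stoichiometric on a gel, gel-filter cold, and use them promptly. The deciding check is size exclusion with multiangle light scattering on each construct, in reaction buffer at reaction temperature. Free homodimer or material near double the expected mass disqualifies a sample as a source of restraints. Elution position is insufficient because flexible tails alter migration.

Compare binding, release and turnover with GTPase alone and unfused mixtures. Conflicting assays, or resemblance to the unfused wild-type mixture, are further warnings.

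Derive restraints only from intact constructs. If the complex retaining just the fused tail is stable and active, that tail is sufficient and belongs in the model. If neither single deletion is stable, leave the contact ambiguous.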